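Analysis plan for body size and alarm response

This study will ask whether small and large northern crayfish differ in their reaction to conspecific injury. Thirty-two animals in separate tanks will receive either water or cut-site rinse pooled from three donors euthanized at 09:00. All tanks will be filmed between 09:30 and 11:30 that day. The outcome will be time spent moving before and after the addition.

We will subtract each animal's baseline from its test-period movement, then model that change using size, stimulus and their interaction.

When testing spans many days, frozen rinse can replace daily donors, as it stays active for roughly a month at −20°C, even diluted afterwards to one donor per 10 L. Because laboratories' findings vary, that requires a working-dose check against fresh rinse and water. Our single morning needs only one batch, so storage would save no animals. We will use fresh rinse and analyse the data as specified.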